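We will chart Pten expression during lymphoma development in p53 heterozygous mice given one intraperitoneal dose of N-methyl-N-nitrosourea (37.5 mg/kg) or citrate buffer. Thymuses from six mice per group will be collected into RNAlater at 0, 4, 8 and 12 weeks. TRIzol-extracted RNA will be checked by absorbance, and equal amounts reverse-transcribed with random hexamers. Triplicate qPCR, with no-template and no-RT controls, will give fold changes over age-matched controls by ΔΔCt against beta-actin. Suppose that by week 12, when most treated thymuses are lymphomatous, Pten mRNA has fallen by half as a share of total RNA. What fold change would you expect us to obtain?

Let's start with what the instrument sees. We load equal total RNA, so halving Pten's share delays its Ct by about one cycle. We then subtract the beta-actin Ct, which makes our reported fold change 0.5 divided by the fold change in actin's own share of total RNA. We recover 0.5 only if that share stays constant.

At week 12, that is a poor assumption. We are comparing a normal thymus, made up mostly of small, resting thymocytes, with tissue largely replaced by growing lymphoblasts. Beta-actin transcription responds to growth signals and cytoskeletal remodelling, which can raise its share. Blasts also make much more ribosomal RNA, which can dilute it. Nothing requires these effects to balance, and a shift of roughly twofold is plausible, which is as large as the effect we want to measure.

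If actin's share doubles, we obtain 0.25. If it halves, we obtain 1 and miss the loss entirely. If Pten had not changed at all, doubled actin would still give us a convincing 0.5. Age matching cannot cancel a change caused by the tumour, and absorbance, no-template and no-RT checks would all look fine.

So we should expect 0.5 divided by the actin shift, and cannot count on reading 0.5. If growth-driven actin expression dominates, we will exaggerate the fall, but the actual size and direction need measuring. We can first compare raw actin Cts between groups at our equal RNA input, where even half a cycle would move the answer to about 0.35 or 0.7. We should then normalise to several references shown to be stable across normal and lymphomatous thymus, or to accurately measured input RNA with a spike-in to check reverse transcription.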